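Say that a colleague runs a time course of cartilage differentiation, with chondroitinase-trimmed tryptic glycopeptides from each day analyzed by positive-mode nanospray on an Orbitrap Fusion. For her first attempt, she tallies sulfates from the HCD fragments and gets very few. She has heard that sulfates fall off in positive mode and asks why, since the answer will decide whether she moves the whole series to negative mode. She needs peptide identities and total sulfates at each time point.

What is known best is where the loss occurs. Sulfates are fragile, and the collisions that fragment the peptide remove them extensively. On this setup, trimmed chains of 6 to 18 sugars lose only a limited amount in the source. That is an observation and does not supply a detailed chemical mechanism, but it is enough for her decision. She should stay in positive mode and count from precursors, which are recorded before HCD. Negative mode generally fragments peptides poorly.

For each time point, she should proceed as follows.

1. After strong anion exchange and desalting, trim with 10 mU chondroitinase ABC in 50 μl of 55 mM ammonium acetate at pH 8.0, using 30 seconds for extended chains or three hours for hexasaccharides.
2. Run C18 nanoLC in 0.2% formic acid at a 1.8 kV spray voltage. Record m/z 600–2000 at 120,000 resolution, then HCD of charges 2+ to 7+ at 30% and 40% energy and 30,000 resolution.
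3. Define serine modifications and neutral losses of 993.2809 + 379.1115k + 79.9568s Da, for k disaccharides past the hexasaccharide and s sulfates. Cap s at two for hexasaccharides and k + 3 for longer chains. Search at 5 ppm for precursors and 20 ppm for fragments, handling chains above 12 sugars manually.
4. Confirm identities with m/z 362.11 and 214.09, three or more b/y ions, and the bare peptide or linker fragments.
5. Obtain s by matching the precursor within 10 ppm. Deduct any phosphate, recognizing phosphorylated xylose at bare peptide plus 212.0086 Da, whereas sulfated xylose adds 211.9991 Da.
6. Treat totals as minimums pending an overlay of precursors 79.9568 Da apart. A minor or separately eluting lighter form lets her accept them. Otherwise she should rerun more gently, keeping the counts if its share holds steady. If it declines, she should keep the gentler source settings and regard earlier totals as minimums.

She can begin by recounting from the MS1 scans she already has.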